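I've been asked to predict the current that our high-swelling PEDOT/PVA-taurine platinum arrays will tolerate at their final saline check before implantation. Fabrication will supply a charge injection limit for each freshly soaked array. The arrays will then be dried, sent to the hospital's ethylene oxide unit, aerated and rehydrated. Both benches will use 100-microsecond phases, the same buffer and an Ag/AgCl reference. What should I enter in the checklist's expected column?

Anyone would wonder first whether the two benches are comparable, but pulse width, electrolyte and reference all match. The specimen is what may differ, because it goes through a round of processing between them. Repeating a method faithfully reproduces a result only when the thing being measured has stayed the same, and routine treatments are easily left out of that reckoning.

Reasoning alone wouldn't tell me which way these arrays will move. The small body of evidence on this coating points downward after drying and ethylene oxide, possibly because the gas reacts with amines in the linkers, though that is conjecture. If I simply convert the fabrication limits into currents, normal arrays will reach the polarisation threshold early. We might reject them as faulty, or someone might trust my column over the oscilloscope.

My prediction is thus a lower current than fabrication implies, even if charge storage capacity appears untouched. I can't supply a percentage, because no general one exists. I'll leave the column empty until a first set has been sterilised, aerated and fully rehydrated, and then find the current that brings each site to −0.6 V at the end of the cathodic phase, with access voltage removed. Averaging within arrays and comparing each with its own fresh value will tell me our loss. The sterilised limits and their spread will become the checklist's expected value and tolerance.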